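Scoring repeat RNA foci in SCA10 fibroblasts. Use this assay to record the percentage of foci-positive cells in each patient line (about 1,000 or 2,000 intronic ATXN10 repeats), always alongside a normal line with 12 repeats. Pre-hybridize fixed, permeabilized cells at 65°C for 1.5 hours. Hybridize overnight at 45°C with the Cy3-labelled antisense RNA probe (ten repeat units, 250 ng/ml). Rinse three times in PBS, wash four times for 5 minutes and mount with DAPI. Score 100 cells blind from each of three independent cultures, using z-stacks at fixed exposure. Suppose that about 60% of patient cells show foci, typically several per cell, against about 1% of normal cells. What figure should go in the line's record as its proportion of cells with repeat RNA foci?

Let's follow the repeat. It is transcribed, spliced out with its intron, and either degraded or retained in aggregates. Fixation holds those aggregates in place, although permeabilization and heating may release some diffuse RNA. Very small foci may escape detection, but z-stacks keep us from losing those outside one focal plane.

Now, where else could our probe go? It could bind the expanded DNA, since this AT-rich repeat might partly open at 65°C, and the normal line's 12 repeats would not control for that. However, we have no dedicated denaturation step, and one expanded allele should give one spot, or two after replication. We see several per cell, so DNA is a poor explanation for most positive cells. RNase treatment would confirm this directly.

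The probe could also stick to proteins or survive our mild washes on unrelated RNA. Normal fibroblasts offer essentially the same surfaces, yet only 1% score positive, far too few to explain 60%.

We should therefore record about 60% foci-positive cells, using each patient line's own mean and spread across its three cultures, with the normal line's 1% alongside. Subtracting that background would change the figure by a point at most.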